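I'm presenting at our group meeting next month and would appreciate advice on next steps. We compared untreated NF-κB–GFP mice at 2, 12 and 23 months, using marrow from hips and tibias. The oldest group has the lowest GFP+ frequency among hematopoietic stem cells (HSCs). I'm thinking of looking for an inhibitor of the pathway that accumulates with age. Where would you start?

First find out whether signaling really falls. GFP+ frequency can drop despite rising activity, possibly because weak signals escape detection and highly activated old HSCs differentiate away.

Measure phospho-p65 (Ser536) in fresh Lin− Sca-1+ c-Kit+ cells, along with HSC Il6 mRNA and surface IL-6R and TLR4. Pursue your inhibitor only if these decrease.

Before interpreting GFP, verify that eight hours with LPS plus Pam3CSK4 still induces it in old cells, and compare secondary colonies from GFP+ and GFP− HSCs across ages. Preserved induction and a widening GFP+ deficit would suggest exit, pending fate tracing.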